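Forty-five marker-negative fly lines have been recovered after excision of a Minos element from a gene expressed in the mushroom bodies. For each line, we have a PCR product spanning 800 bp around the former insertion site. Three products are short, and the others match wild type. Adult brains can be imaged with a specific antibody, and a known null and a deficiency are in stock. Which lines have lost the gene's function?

Consider what generates each measurement. Band size depends only on the distance between the primers. Protein abundance depends on the whole locus, including intronic regulatory sequence. A normal band is therefore compatible with no detectable protein, even after complete excision with intact exons. It justifies neither discarding a line nor adopting it as a control.

Staining reports abundance more directly. In an unsaturated image, mushroom body intensity is approximately B + N + kP, where B is background, N is nonspecific staining, P is protein and k is a batch constant. Subtracting background gives S = N + kP. A null processed alongside gives S_null = N. Hence:

P_line/P_control = (S_line − S_null)/(S_control − S_null).

Measure this first, in homozygotes of all forty-five lines, and keep those reproducibly below the variation among controls.

Low P does not locate the mutation, so next test for failure to complement the deficiency and for cDNA rescue. Finally, sequence the whole locus, including introns, against the parental chromosome and a verified precise excision.

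Such hidden alleles are known from one example, so only staining reveals whether you have any.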